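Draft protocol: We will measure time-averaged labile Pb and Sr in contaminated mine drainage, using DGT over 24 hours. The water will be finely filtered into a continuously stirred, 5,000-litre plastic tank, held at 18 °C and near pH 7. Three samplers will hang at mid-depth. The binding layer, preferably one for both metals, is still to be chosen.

Comments: Biofouling is a common objection, but one day allows little growth.

The natural candidate, TK100, releases protons, and a sampler that changes its medium can unlock extra analyte. In soil it reads Pb three to ten times higher than Chelex, probably by acidifying nearby particles, so soil resupply should be judged with Chelex.

That process needs solids carrying Pb, and acid that lingers beside them. Filtration removes the solids, and stirring disperses the protons through thousands of litres. TK100 alone will serve, and it retains Sr better than Chelex.

1. Hang three TK100 samplers for 24 hours, recording time and temperature.
2. Rinse and elute them, along with routine blanks.
3. Correct each metal's mass for recovery, and convert it to concentration using its diffusion coefficient at 18 °C.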